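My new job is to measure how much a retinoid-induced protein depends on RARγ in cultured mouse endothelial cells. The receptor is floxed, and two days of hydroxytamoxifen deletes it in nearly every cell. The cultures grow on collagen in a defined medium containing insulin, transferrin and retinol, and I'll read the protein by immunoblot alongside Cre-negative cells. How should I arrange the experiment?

Most people would ask about cells escaping deletion, but recombination here is nearly complete.

What catches my attention is that routine upkeep already supplies the stimulus under study. Living things don't start afresh when an assay begins. Arabidopsis seedlings kept for extra days in small wells show weaker daily rhythms afterwards, under identical recording conditions, though the reason is unknown.

My version of that wait is growth in retinol, which cells can convert to retinoic acid. The protein may be abundant before I delete anything. If it lingers, I'll underestimate dependence and go hunting for a second receptor. In mouse brain vessels, Stra6 remains for weeks after RARγ deletion, probably as old protein. Dividing cells might dilute theirs much faster, so I can only suspect the same trouble.

I want the target low when the receptor goes, and induced only afterwards. First I'll check in control cells that omitting retinol lowers the protein and that adding it back restores it, noting how long each takes. Using those intervals, I'll deplete both genotypes, give hydroxytamoxifen, confirm that the receptor has gone, and return retinol to half the dishes. Induction will be restored minus depleted signal, and dependence will be 1 − (knockout induction / control induction).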